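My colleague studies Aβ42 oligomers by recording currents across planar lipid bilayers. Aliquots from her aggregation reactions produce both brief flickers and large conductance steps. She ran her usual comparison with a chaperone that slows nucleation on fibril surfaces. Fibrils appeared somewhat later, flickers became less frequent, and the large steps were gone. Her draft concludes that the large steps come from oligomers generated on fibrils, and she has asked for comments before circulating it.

A current recording detects only oligomers that conduct, so one that has been neutralised looks the same as one that never formed. The draft does not distinguish these possibilities. Indeed, total loss alongside a modest kinetic delay should raise suspicion, because covering fibrils leaves primary production running. The steps could be a neutralised primary product, and the surviving flickers could be the real secondary product.

I would ask her to count steps and flickers separately in three experiments. She should first sample from early lag to plateau at several monomer concentrations, looking for events that rise ahead of fibril mass. She should then remove the lag with about 2% seeds. Lastly, she should use a chemically unrelated secondary-nucleation inhibitor, comparing reactions at their respective half-times. Steps that come early, dwindle with seeding and withstand the second inhibitor are mainly primary.

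Adding chaperone to an already active aliquot would test neutralisation directly, though it would not prove binding. For now, the draft should say that large-step activity was abolished and its origin is unresolved.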